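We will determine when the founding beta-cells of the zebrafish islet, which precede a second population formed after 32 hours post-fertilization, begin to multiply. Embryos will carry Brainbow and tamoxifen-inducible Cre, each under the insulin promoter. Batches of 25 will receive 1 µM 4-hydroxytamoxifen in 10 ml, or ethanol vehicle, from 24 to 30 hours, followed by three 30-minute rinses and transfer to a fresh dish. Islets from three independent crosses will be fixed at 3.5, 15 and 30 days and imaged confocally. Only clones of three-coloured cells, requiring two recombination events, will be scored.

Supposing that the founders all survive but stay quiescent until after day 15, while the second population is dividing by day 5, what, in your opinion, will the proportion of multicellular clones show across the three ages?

Let's draw the timeline, with labelling from 24 to 30 hours, rinsing until about 31.5, and the second population appearing after 32. A labelled founder remains a one-cell clone until it divides, while unlabelled newcomers can multiply around it without entering our score.

That narrow gap deserves a look. Hydroxytamoxifen is lipophilic, so some could linger in the yolk and keep Cre active. If it labelled newcomers, their divisions would give us multicellular clones by day 15, and we would wrongly conclude that the founders had started early. But consider what a newcomer has to do. It must switch on the insulin promoter, accumulate Cre and complete two recombinations, all while the drug is draining into clean water. The second population also builds up gradually, so few of its cells meet the early tail of exposure. If residual activity gave, as a rough illustration, a tenth of the founders' chance per event, double labelling would be about a hundredth as likely. We might get a stray clone, but hardly enough to reshape the curve.

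We could also mistake two neighbouring founders of the same hue for sisters. Scoring only the rarer three-coloured cells keeps that uncommon, and the 3.5-day sample shows us the size of this background.

So we should expect the proportion of multicellular clones to be near zero at 3.5 days, essentially unchanged at 15 days, and higher at 30 days, to the extent that founders have divided by then. The second population will enlarge the islet in the meantime without appreciably changing that proportion. We would place the onset of founder division between days 15 and 30, and would need intermediate ages to narrow it further.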